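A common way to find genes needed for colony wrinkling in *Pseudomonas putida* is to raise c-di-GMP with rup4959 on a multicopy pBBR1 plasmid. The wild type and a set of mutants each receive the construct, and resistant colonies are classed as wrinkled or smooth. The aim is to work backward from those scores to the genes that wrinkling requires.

Wrinkling requires both a working cyclase and a responsive host, so smoothness can mean that either failed. Resistance and colony PCR cannot separate these explanations, because a damaged plasmid can pass both.

It follows that delivery should minimize damage. Electroporation reportedly rearranges these plasmids, at an unknown frequency, so mate the recipient with an *E. coli* donor and a pRK600 helper. Score at least 50 exconjugants to reveal mixtures.

For smooth strains, verify the recovered plasmid by digestion, cure it, mate again, and score another 50. Restored wrinkling implicates the old plasmid. Continued smoothness implicates the chromosome, and complementation then tests the gene.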